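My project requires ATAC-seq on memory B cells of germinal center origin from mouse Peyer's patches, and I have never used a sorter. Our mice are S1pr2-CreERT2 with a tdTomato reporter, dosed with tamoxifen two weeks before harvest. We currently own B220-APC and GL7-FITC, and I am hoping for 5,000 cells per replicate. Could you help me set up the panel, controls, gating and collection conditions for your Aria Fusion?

Sort live B220+ tdTomato+ CD38+ GL7- IgD- IgM- cells. Your driver also labels activated B cells that become mostly unswitched memory outside germinal centers. The gate also loses unswitched germinal center progeny, so limit conclusions to switched memory. Separating those requires a division reporter such as H2B-mCherry, with ZsGreen replacing tdTomato.

Book an assisted pilot with the facility, and confirm that their Fusion has 405, 488, 561 and 640 nm lasers.

1. Keep both antibodies and add CD38-PE-Cy7, IgD-BV711, IgM-BV786, Fc block and DAPI. Avoid PE, which overlaps tdTomato.
2. Dissociate patches mechanically in cold PBS with 2% serum and 1 mM EDTA. Block, stain with titrated antibodies for 25 minutes on ice, wash, filter and add DAPI.
3. Bring unstained cells, antibody compensation beads, unstained Tomato+ cells and DAPI-stained dead cells. Set boundaries with a Cre-negative mouse and controls omitting CD38, GL7 or IgM individually. A mouse without tamoxifen checks leakiness.
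4. Gate lymphocytes, singlets, DAPI-negative, B220+, Tomato+, then CD38+ GL7- and IgD- IgM-. Keep well clear of the abundant CD38-low GL7+ germinal center cells.
5. Use the 100 micron nozzle at 20 psi, purity mode, 4°C and about 3,000 events per second. Collect into serum-coated 1.5 mL tubes containing 300 µL PBS with 2% serum, without EDTA.
6. Spin at 500 g for 10 minutes in a cold swinging bucket and transpose immediately. The pellet will be invisible, so aspirate gently.

One mouse may not yield 5,000 cells, so use the pilot to check purity and decide how many to pool, aiming for at least three independent pools. The mix of origins varies, so also sequence V genes from switched and unswitched Tomato+ memory. Mostly unmutated sequences suggest an origin outside germinal centers.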